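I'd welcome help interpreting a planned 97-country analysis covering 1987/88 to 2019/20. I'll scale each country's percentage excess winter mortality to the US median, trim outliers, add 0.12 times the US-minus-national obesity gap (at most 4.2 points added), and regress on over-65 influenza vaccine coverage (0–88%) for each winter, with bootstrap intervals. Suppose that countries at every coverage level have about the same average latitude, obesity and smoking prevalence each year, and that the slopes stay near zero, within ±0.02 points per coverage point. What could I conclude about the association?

An additive correction changes a regression slope only to the extent that it varies with the predictor. Here the change equals 0.12 times the slope of the obesity gap on coverage. Shifting the result by 0.02 would require obesity to differ systematically by about 15 points across the 0–88% coverage range. Since average obesity is about the same at every coverage level each year, the correction moves the intercept and scatter but hardly the slope, even as it grows over time. Latitude and smoking are similarly balanced.

Scaling to a common median suits series whose baseline differences are purely a nuisance. If each country is scaled by its own long-run median, any constant benefit of persistently high coverage is removed too. However, coverage changed greatly and unevenly over these 33 winters, so a large effect should still appear as slopes becoming more negative as coverage diverged. Scaling could weaken a modest association, so the numerical bound belongs to the scaled index, and an unscaled fit would show how much this matters.

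Excess winter mortality also includes deaths from cold and other infections. As a rough illustration, if influenza contributes 4 points of a 12-point excess and vaccination prevents 40% of those deaths, full coverage would remove 1.6 points. That is a slope of −0.016, which lies inside the supposed band.

The supportable conclusion is that national over-65 coverage shows little or no linear association with this adjusted measure of excess winter mortality, and that the obesity correction did not produce the flat slopes. The fitted differences are at most about 1.8 scaled points across the entire coverage range, with the bootstrap intervals showing how much more remains compatible with each winter. This is a country-level finding, and it remains consistent with worthwhile protection for vaccinated individuals.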